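Detergent gels of lightly fixed p53 protein are run to learn which of its assemblies carry DNA. The fixative reacts poorly with double-stranded DNA, so detergent might be expected to strip it off. Nevertheless, labeled DNA travels with the protein, for unknown reasons.

Similarly, formalin might be expected to spoil antibody staining of a bacterium's loose sugar coat. Yet fixing before washing can strengthen the signal, probably by tying the coat down. In both cases, something held in place outlasts a seemingly destructive treatment.

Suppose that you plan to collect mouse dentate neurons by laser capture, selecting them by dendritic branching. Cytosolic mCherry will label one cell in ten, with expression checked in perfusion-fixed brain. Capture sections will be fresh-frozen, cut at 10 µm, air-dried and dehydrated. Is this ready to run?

Here too, detection depends on what stays put. Unfixed mCherry resembles the untethered coat and disappears, apparently through damaged membranes, so the fixed check will falsely reassure you. Don't abandon dendrites, however. With unfixed tissue, the attachment can be built into the reporter.

1. Substitute eNpHR3.0-YFP or ChR2-YFP, without a 2A or IRES separator. These multipass transmembrane fusions still outline somata and dendrites after processing.
2. Pilot unfixed sections, using five minutes of drying, 30 seconds each in 75%, 95% and 100% ethanol, and one minute of xylene.
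3. If somata alone would do, first pilot your existing reporter, embedding tissue fresh and keeping sections frozen until rapid dehydration. This can preserve soluble tdTomato and EGFP.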